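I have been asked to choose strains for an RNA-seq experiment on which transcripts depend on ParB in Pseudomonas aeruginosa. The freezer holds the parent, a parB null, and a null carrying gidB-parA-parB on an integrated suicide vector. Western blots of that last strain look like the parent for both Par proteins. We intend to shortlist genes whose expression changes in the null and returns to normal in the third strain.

The shortlist assumes that the third strain is rescued, and its blots cannot tell me that. Such an integrant can still missegregate chromosomes and move poorly, so my filter could discard real effects. I will first select a second crossover, verify a single wild-type locus by PCR and sequencing, and check anucleate cells, swimming and swarming. That revertant will be my rescue control. Evidence for integrant failure comes from one allele in one background, so I will score our integrant alongside the other strains before extracting RNA.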